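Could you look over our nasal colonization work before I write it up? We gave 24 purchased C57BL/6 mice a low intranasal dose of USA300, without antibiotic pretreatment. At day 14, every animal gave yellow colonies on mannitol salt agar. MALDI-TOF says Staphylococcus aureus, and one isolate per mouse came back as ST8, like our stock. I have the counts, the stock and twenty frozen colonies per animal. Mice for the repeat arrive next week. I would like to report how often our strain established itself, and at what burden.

Type the frozen colonies more finely before reporting a rate. Purchased mice can carry their own S. aureus, and those residents can be ST8. Multilocus sequence typing reads only seven conserved genes, so it would not separate them from USA300. Residents may also keep the inoculum out, which means all your mice could be positive without any carrying your strain.

1. Sequence the spa repeat region of the stock and of randomly chosen colonies from each mouse. Typing n colonies misses a strain at frequency f with probability (1 − f)^n, so fourteen will catch a 20% minority about 95% of the time.
2. Treat a different spa type as pointing to another strain. A match is supportive, but you have no baseline cultures, so confirm matches by whole-genome comparison or a validated strain-specific marker.
3. Report the proportion of mice with confirmed inoculum. Estimate each burden as total CFU multiplied by the fraction of typed colonies that match.
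4. Sort mismatches by cage. Clustering suggests prior carriage, and failure in those mice would not show that the dose fails in noncarriers.
5. Before inoculating next week's mice, take nonlethal nasal and fecal cultures and freeze any isolates. Exclude cages containing carriers, or house and analyze them separately. Do this for every shipment.
6. Keep sham-inoculated mice from that shipment in their own cages, since screening can miss carriage. Check that they stay negative and that your assay separates any residents from the stock.

The evidence for residents sharing the inoculum's sequence type is incidental and comes from one facility, so your own screens will be the best guide to whether your supply is affected. Until the typing is done, you can claim carriage of ST8 S. aureus of unconfirmed origin.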